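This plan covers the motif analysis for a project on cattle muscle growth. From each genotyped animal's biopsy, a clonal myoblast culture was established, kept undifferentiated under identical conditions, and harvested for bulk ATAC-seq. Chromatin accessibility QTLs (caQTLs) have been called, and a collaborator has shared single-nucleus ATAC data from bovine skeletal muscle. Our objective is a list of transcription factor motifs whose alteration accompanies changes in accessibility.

We will run one pooled test per motif. Had we profiled intact biopsies, peaks from fibers, vessels and connective tissue would have been mixed, diluting factors active in just one of them. That would have justified testing within each cell type's regions. Our material is clonal myoblasts held in one state, so the collaborator's data offer no useful subdivision.

The foreground will be all caQTLs in peaks, and the background will be tested, non-associated SNPs from the full myoblast peak set. A SNP will count as altering a motif if its two alleles differ in score by more than 2, with nearby thresholds checked for stability. Fisher's exact test will compare the altered proportions, followed by correction across motifs and merging of redundant ones.

For direction, we will subtract the less accessible allele's score from the more accessible allele's and total this over caQTLs. Totals above zero indicate opening, and totals below zero indicate closing. Any factor we nominate will need binding or knockdown evidence before we call it causal.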